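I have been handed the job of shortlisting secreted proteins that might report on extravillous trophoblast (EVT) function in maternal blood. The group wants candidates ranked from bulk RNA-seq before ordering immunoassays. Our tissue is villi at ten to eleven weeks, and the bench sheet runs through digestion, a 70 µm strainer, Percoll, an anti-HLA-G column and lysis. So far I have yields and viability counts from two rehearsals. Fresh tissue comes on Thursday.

My ranking will only mean something if the RNA belongs to EVTs. Digestion breaks the villous syncytium into multinucleated pieces, which stain weakly for HLA-G and can follow EVTs through every step on that sheet. Syncytium is a major hormone producer, so even a few pieces could push its products to the top of my list. We would then buy assays for the wrong cell type. Another column could simply catch the pieces again, so I need to separate them by size before lysis.

1. I will elute into about 1 mL of cold buffer and keep the tube on ice.
2. I will examine several hundred objects using bright field and Hoechst, recording numbers and diameters. I am looking for bodies around 25–80 µm wide with 5–15 nuclei in a shared cytoplasm, among smaller cells with one nucleus.
3. I will spread the sample thinly and lift those bodies out with a micropipette, keeping some as a syncytial reference.
4. If there are too many, I will try a mesh between the two measured sizes, probably near 20 µm. That option is unvalidated, so I must check both sides for escaped fragments and lost EVTs.
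5. I will count again. None in 600 objects would put fragments below about 0.5% with 95% confidence. I will also reserve cells for HLA-G and hCGβ staining.
6. I will spin at 300 × g for 5 minutes at 4°C, wash in 1 mL of cold PBS, spin again, aspirate and lyse at once.

Before ranking, I want to see strong HLA-G and MMP2, with CGB transcripts far below the reference. I will check VIM, CD68 and HBB for stromal, macrophage and erythroid carryover. CSH1 and PSG transcripts would not prove contamination, since EVTs make them too. Finally, I will favour secreted candidates expressed much more strongly in the cleaned cells than in the saved pieces.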